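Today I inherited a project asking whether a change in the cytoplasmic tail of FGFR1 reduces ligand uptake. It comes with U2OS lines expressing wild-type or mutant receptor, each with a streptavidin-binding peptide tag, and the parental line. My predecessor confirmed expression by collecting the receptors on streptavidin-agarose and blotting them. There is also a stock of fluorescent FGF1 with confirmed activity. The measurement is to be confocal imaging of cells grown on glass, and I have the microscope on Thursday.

Do I have any reason to change ligand? FGF1 can bind streptavidin-agarose directly, which inflates apparent binding when it is added to receptor on those beads and then measured in the eluate. That would send me to FGF2. Here the beads served only to confirm expression. My FGF1 goes onto living cells on glass, so I will use it in a standard uptake assay.

1. I will seed all three lines at equal density and serum-starve them for a few hours before labeling.
2. I will chill the cells and let them bind the same concentration of fluorescent FGF1 on ice, keeping any heparin constant, and then rinse away free ligand.
3. I will fix one set immediately to record starting surface binding.
4. I will move other sets into medium at 37°C for 5, 15 and 30 minutes, leaving one on ice as time zero.
5. I will stop uptake on ice, strip surface ligand from these sets with a cold acidic, high-salt wash, and fix them. The time-zero cells will show whether stripping worked.
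6. I will collect image stacks with identical, unsaturated settings, choosing fields without looking at the ligand channel, and measure fluorescence per cell.

For each line, I will calculate the internalized fraction as (signal after warming and stripping − stripped time-zero signal) / starting surface signal, with the denominator corrected for autofluorescence. This matters because a mutant that is scarce at the surface would take up less ligand even if each receptor entered normally. The parental cells will tell me how much binding and uptake occur without the introduced receptor.

I will repeat the time course on separate days and treat each day as one replicate. If the mutant consistently internalizes a smaller fraction, I can report reduced FGF1 uptake.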